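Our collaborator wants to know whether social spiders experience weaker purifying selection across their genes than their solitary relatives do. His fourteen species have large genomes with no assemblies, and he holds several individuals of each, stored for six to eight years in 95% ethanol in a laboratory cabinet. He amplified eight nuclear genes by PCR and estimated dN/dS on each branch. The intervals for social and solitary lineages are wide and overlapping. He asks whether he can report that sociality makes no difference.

Eight genes with wide intervals cannot support that conclusion. The question calls for far more coding sequence, and his cabinet probably holds it. Although room-temperature storage sounds fatal to RNA, spiders in 95% ethanol can still provide transcriptomes with BUSCO recovery approaching 90%, possibly counting fragments, and a few thousand shared single-copy genes.

He should reserve vouchers and test a few individuals, including the oldest. Each is blotted, ground whole over liquid nitrogen, and extracted with 900 µl of TRIzol plus 8 µl of glycogen. Extracts with the best size distributions go into low-input cDNA amplification and Nextera XT libraries for paired-end sequencing. He should assemble with rnaSPAdes, collapse redundancy with CD-HIT at 90% identity, remove prey and microbial sequences, and predict coding regions before assigning orthologs. Checking fragmented BUSCOs and 3′ bias will show whether genes are truncated. The extraction failure rate is unknown, so he should keep spares.

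He can then repeat the dN/dS comparison across the shared genes, with a much better chance of detecting a modest shift in selection.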